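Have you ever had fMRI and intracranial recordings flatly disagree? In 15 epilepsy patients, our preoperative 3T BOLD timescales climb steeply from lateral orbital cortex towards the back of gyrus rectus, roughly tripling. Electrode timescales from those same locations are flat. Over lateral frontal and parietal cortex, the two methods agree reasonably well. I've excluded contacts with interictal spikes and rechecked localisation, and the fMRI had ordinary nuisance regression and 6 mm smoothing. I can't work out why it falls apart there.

I'd suspect the BOLD gradient first. Moving towards posterior gyrus rectus takes you towards the sphenoid and ethmoid sinuses, into some of the worst dropout at 3T. As tissue signal falls, drift, breathing and motion-related field changes can dominate what is left. These can be slow and survive ordinary nuisance regression, and 6 mm smoothing suppresses thermal noise while spreading them into a convincing gradient. Electrodes are unaffected by susceptibility, which fits the agreement over lateral cortex. Poor signal doesn't lengthen timescales in every dataset, so check that it does in yours.

The quickest test is to extract unsmoothed mean EPI intensity, normalised to each patient's cortical median, and tSNR at every contact. Plot BOLD timescale against both, looking for longer values where signal is poorer, then see whether anatomical position still predicts it in a mixed model with those covariates and patient as a random effect. Position and dropout may be hard to separate, so also check inferior temporal cortex above the petrous bone. Long timescales there would strengthen the case. Inspect the spectra too, since this explanation predicts excess slow power, whereas thermal noise alone shortens timescales.

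Then recompute without smoothing, using grey matter voxels above about 50% of median cortical intensity, and again at 70%. If the gradient flattens as you tighten the mask, it is probably artefactual. Flattening from removing smoothing alone is weaker evidence, since the extra thermal noise can hide a real gradient.

Distortion is the second candidate. Correctly localised contacts can still map onto displaced EPI signal or CSF, so overlay each patient's surfaces on their EPI and apply field map or SyN correction.

Third, the methods may be measuring different things. Raw voltage timescales usually span tens of milliseconds, while BOLD spans seconds and also reflects vascular responses. Try the slow fluctuations of the 70 to 150 Hz power envelope, using bipolar referencing because a shared reference can flatten regional differences.

If too few voxels survive, restrict the comparison to cortex with good signal and rely on the electrodes for gyrus rectus. I'd want confirmation with multi-echo or shorter-TE data before claiming a physiological dissociation. Adjust those data for tSNR too, since slow artefact can persist at shorter TEs.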